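Can more protein make an assay less informative? Certain damaged versions of the plant immune receptor RPS4 still kill leaf cells when overexpressed whole with their partner, although their isolated signalling domains fail. Abundance possibly masks the defect, but the cause is unresolved.

Likewise, a fluorescent reporter meant to be degraded unless an RNA shields it will glow without that RNA when expressed too strongly, probably because disposal cannot keep pace. Both assays lose a distinction under heavy expression.

Exercise.

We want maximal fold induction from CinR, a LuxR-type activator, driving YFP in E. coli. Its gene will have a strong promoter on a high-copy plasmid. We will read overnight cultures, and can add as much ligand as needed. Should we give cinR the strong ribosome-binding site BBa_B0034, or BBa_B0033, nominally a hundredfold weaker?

Solution. The regulator is already heavily transcribed, and oversupply tends to make different states look alike. Here the states are cultures with and without ligand. Like the unshielded reporter, ligand-free CinR may produce a signal, costing us contrast.

Start with BBa_B0033. For CinR's relative BjaR, the surplus is so large that this cut reduces leak sharply and actually raises induced output, which neither parallel predicts. The first sacrifice is sensitivity, and we have ligand to spare.

Because CinR may differ, compare full dose responses against BBa_B0034, keeping YFP translation strong. Look for a lower baseline, check the plateau separately, and induce at ten to twenty times the new half-maximal concentration.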